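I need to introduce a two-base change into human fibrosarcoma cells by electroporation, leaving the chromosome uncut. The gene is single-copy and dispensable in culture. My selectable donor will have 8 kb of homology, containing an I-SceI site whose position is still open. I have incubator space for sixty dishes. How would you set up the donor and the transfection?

You might fear that the change will kill the clones you want, but the gene is dispensable.

The choice that matters is where the cutting happens. DNA ends promote integration, yet ends made before delivery must survive it, and some are probably chewed away. Digest your donor on the bench and you could fill all sixty dishes without recovering an edit.

In these cells, circular donor cleaved internally gives 2.5 to 3 times as many resistant colonies as pre-cut donor, and is the route to rely on for targeted clones. Use 10 micrograms of circular donor with about 13 micrograms of nuclear I-SceI expression plasmid in 0.8 mL. Put the site roughly 1 kb from your change, with homology either side, as closer edits often disappear.

Expect about 100 colonies per 100,000 viable cells, with a few per thousand targeted at best. Check candidates across both junctions, confirm that the unmodified locus product is gone if the cells carry only one allele, and sequence the two bases.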